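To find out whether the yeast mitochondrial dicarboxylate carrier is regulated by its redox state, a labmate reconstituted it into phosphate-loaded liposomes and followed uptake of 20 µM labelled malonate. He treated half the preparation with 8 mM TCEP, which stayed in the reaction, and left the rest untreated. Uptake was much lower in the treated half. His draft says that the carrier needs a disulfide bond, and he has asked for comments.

Adding a reductant and watching the rate is the standard test, but it assumes that the reagent does nothing except reduce. TCEP is also a flexible tricarboxylate, here in 400-fold excess over a dicarboxylate substrate. Bulky as it is, several millimolar can all but eliminate uptake by a transporter that recognises those groups. This is documented for just one bacterial transporter, but he should presume interference until he has excluded it.

The most useful repeat compares no reductant, 8 mM β-mercaptoethanol, 0.5 mM TCEP and 8 mM TCEP. Each needs a protein-free control and the same final pH, sodium and potassium, particularly if his stock is the acidic hydrochloride. Inhibition by both reductants would support a redox effect. Inhibition confined to concentrated TCEP would point towards the molecule itself.

If an active cysteine-free carrier is available, he should test that too, since its inhibition could not involve breaking a disulfide. Before calling the effect competitive, he should see whether additional malonate relieves it. The disulfide claim should stay out of the draft until these controls support it.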